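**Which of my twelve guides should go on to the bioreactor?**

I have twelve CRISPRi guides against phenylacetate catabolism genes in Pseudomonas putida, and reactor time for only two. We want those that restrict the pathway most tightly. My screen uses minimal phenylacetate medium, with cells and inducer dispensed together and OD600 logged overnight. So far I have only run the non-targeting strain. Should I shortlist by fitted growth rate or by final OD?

Rank them by their lowest growth rate after induction, but first change when the inducer goes in. Because phenylacetate is the only food, inducing at inoculation can make a good guide look mediocre. Its minimum rate may be almost double what you would get by letting growth start first. Poorly repressed cells may take over during lag, though that explanation is unproven.

Dispense washed, uninduced cells and read every 15 minutes. Induce once the log plot starts rising in a straight line. Use your existing control curve to confirm that log2(plateau OD / induction OD) exceeds three after blank subtraction, since the enzyme already made has to be diluted away.

Record for at least 24 hours, fit ln(OD) against time in short moving windows, and compare each minimum with the induced non-targeting strain at matching density. One overall fit blurs the late slowdown, and final OD may not separate the guides at all.

The benefit of waiting is not established across guides, so keep duplicate wells on your original schedule before picking your two.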